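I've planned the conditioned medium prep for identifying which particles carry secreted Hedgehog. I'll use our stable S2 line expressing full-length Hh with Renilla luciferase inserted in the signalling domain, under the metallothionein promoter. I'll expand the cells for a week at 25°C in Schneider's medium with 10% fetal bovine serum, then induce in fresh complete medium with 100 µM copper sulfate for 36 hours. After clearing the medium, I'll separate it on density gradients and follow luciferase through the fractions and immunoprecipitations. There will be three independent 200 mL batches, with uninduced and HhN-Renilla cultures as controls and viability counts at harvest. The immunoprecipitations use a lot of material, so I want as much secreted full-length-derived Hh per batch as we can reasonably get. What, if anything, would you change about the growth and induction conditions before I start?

Your temperature and expansion time are fine, and 36 hours is a reasonable compromise between accumulating protein and accumulating debris. The viability counts will help you judge leakage from dead cells. I would also keep the serum, since its lipoproteins may be among the carriers that get Hh off the membrane.

The copper is on the low side. Albumin and amino acids bind it, so 100 µM in complete medium probably leaves the promoter short of full induction, and S2 cells generally tolerate 500 µM over this period. For an ordinary secreted protein, raising it might be all you needed.

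Full-length Hh asks more of the cells, though. The precursor cleaves itself using cholesterol, which ends up attached to the signalling domain, and precursor that fails to process is liable to be degraded in the endoplasmic reticulum. Drosophila cells cannot make sterols, so yours depend on what the medium supplies, and fetal serum is fairly poor in cholesterol. Ten percent clearly supports growth, but that doesn't mean it supports efficient processing of an overexpressed precursor. The risk is that stronger induction gives you more precursor with little extra secreted product. Your HhN control bypasses this reaction, so it could look excellent while the full-length line yields poorly.

That makes the expansion week useful, because it gives the cells time to build up sterol before you induce. I would use a cholesterol supplement made for culture, avoiding cyclodextrin, which can extract membrane lipids, and purified lipoproteins, which would directly favour one candidate carrier. Even plain cholesterol could alter particle density or the balance between carriers.

So supplement with cholesterol throughout expansion and induction, and induce with 500 µM copper, using the same supplemented medium for the controls. I am fairly confident about the copper and less sure how much the cholesterol will add. Before committing the 200 mL batches, run one small comparison of the two copper doses with and without cholesterol, and keep the supplement provided it raises secreted luciferase without distorting the gradient profile.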